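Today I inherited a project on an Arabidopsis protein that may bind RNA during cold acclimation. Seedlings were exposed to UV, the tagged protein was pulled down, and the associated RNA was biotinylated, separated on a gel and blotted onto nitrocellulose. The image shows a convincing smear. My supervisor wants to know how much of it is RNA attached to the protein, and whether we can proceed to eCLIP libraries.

Ordinarily one credits the whole smear to crosslinked complexes, but that overlooks free RNA, which some nitrocellulose products retain. It can supply roughly a tenth of the signal, and sometimes a fifth or more. I have no grounds to assume those proportions in seedlings.

I therefore need equal amounts of exposed and unexposed tissue, processed together and blotted onto the product intended for libraries. From one unsaturated image, I will measure the excision region in both lanes, subtract local background, and divide unexposed by exposed. That approximates the UV-independent share.

Above roughly one fifth, I will split samples across two products. If the unexposed signal falls on the alternative, I will suspect the membrane. If both lanes are dim, I will examine crosslinking and recovery. Buying a membrane with little RNA of its own would not settle this, since it may retain more of ours.

Such background usually changes input-normalized profiles very little. Before abandoning anything, I would check whether enrichment over size-matched input agrees between membranes as closely as between replicates.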